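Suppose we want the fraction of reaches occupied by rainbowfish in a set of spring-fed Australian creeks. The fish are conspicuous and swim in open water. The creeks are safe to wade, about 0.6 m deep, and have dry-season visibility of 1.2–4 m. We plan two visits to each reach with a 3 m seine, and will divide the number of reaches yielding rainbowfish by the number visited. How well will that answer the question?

Let ψ be the occupied fraction and p the chance of detection per visit to an occupied reach. Two independent visits both fail with probability (1 − p)², so the expected recorded fraction is ψ[1 − (1 − p)²].

For illustration, p = 0.25 reveals 44% of occupied reaches, while doubling or tripling p reveals 75% or 94%. Adding reaches leaves this bias untouched, so the choice of method matters greatly.

Snorkeling typically achieves that doubling or tripling over a small seine for North American open-water minnows and smallmouth bass in clear, spring-influenced streams. Rainbowfish may show a similar gap, but it needs checking.

Now let p depend on visibility v. The net is preferable only where p(seine, v) exceeds p(snorkel, v). In those American streams both fall as the water clouds, so a decline in the second cannot establish a crossover. Snorkeling may lead down to about 1 m, on thin evidence.

Therefore snorkel where horizontal Secchi visibility exceeds 1 m, and also seine some reaches, especially the murkiest. Keep the seine if it wins or finds rainbowfish that snorkeling misses.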